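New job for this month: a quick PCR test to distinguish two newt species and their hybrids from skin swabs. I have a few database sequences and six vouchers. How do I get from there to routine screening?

Aim for three or four unlinked nuclear markers with fixed species differences, scored by PCR and restriction digest. Mitochondrial markers identify only the maternal line, so cannot reveal hybrids alone.

Look for published diagnostic markers first, then align your database sequences and Sanger sequence six to eight candidate loci in the vouchers. Choose differences that alter a restriction site, with conserved primer sites and products of 100 to 200 bp, since swab DNA is often poor.

Six vouchers cannot show that a difference is fixed, so validate on 20 to 30 animals per species from several populations away from contact zones. Include known hybrids, or 1:1 DNA mixtures as stand-ins. F1s should be heterozygous throughout, while mixed results suggest later generations.

Next, pilot real swabs, using fresh gloves per animal, freezing or ethanol storage, and column extraction into about 50 µl. Start with 2 µl per reaction, 0.4 mg/ml BSA and 35 to 40 cycles. Run triplicates to measure allele dropout, which makes hybrids look pure. Buccal swabs usually do better, if your permit covers them.

For routine screening, run duplicates with both species, a mixture and an extraction blank, watching for partial digests that mimic hybrids. KASP is better for hundreds of samples, and detecting backcrosses reliably takes ten or more markers.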